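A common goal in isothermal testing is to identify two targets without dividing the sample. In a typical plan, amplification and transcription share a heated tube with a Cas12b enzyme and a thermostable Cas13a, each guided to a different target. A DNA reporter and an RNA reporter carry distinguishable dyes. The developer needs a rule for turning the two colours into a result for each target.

Assigning one colour to each enzyme can mislead, because activated AapCas12b, a common Cas12b, cuts many RNA reporters while sparing poly(U). Interference varies from laboratory to laboratory, so first run the full mixture with only the Cas12b target, beside a blank.

If the RNA channel stays dark, keep the design. If it lights, repeat without Cas13a. Should the signal vanish, investigate contamination or Cas13a cross-activation. Should it persist, pair AapCas12b with HheCas13a and poly(U), verify that HheCas13a signals in one pot, and restrict any TccCas13a to an internal control read in Cas12b-negative samples.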